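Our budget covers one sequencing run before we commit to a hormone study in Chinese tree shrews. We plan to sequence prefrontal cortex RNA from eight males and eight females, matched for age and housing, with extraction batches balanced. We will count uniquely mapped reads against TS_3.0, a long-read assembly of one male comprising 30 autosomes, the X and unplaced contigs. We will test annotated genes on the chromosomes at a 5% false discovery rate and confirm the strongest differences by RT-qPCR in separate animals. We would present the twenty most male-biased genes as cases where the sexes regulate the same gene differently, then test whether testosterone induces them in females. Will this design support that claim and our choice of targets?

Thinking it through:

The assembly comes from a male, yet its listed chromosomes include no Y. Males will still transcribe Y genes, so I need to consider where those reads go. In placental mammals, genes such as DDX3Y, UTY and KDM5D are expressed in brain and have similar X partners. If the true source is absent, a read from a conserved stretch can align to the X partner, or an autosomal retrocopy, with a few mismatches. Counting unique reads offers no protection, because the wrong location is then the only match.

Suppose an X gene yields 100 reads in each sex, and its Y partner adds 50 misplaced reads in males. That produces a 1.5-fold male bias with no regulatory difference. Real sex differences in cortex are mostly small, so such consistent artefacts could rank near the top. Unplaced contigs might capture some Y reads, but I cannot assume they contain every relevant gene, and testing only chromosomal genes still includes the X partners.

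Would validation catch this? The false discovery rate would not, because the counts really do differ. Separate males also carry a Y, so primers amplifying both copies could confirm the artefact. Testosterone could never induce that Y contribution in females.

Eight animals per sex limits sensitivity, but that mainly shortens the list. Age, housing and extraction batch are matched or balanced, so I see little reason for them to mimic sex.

I have still taken the chromosome labels on trust. Where did the reference animal's own Y DNA end up? It was sequenced with everything else, and being repetitive and partly X-like, some could have been stitched into the X or an autosome. Genes in such a block would be annotated under that chromosome and expressed only in males, easily outranking a 1.5-fold difference. Perfectly specific primers would confirm the result in new animals, although females would have no gene to induce. I can only suspect this from the assembly's description, but it makes a cheap prediction: the locus should be missing from female DNA.

My answer is that the design is not yet sufficient, and I am confident that expression data alone cannot show that both sexes carry a gene. Go ahead with the run, then amplify each leading candidate from the genomic DNA of a few males and females, keeping only those present in both. Use primers that distinguish Y relatives, both there and in the RT-qPCR, so that misassigned reads cannot supply a target either.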